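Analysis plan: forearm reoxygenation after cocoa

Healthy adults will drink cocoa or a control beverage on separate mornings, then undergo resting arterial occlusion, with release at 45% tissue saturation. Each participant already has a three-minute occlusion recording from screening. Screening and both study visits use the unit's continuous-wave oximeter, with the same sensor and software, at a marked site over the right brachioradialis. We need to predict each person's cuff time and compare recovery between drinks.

Fit a straight line to the first minute of each participant's screening occlusion, and use its rate of fall to predict that person's cuff time. Borrowed rates mislead when they come from another instrument, geometry or muscle, or from an oxygen-consumption calculation. A continuous-wave slope, for example, can be two to three times that shown by a time-domain system. Here the device, sensor, software and site are unchanged, so the screening rate applies directly. The remaining steps follow standard practice.

1. Calculate baseline as the mean over the final resting minute. Predicted cuff time in minutes is (baseline − 45) / rate. A hypothetical participant starting at 70% and losing 10 points per minute would need 2.5 minutes.

2. Compare that prediction with the full screening trace, because the formula assumes that the initial slope persists. Where the trace reached 45%, use the observed time for scheduling.

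3. At each visit, place the sensor on the mark, record fat thickness and let the reading settle. After inflation, confirm that the finger pulse is absent. Exclude recordings in which it persists.

4. Release at 45%, at the approved time limit or on request, whichever comes first. Record the duration and flag any release above the target.

5. Fit reoxygenation from release until the trace crosses baseline, and express it in points per second.

6. Inspect the overshoot for flattening at the monitor's upper limit. Flag clipped traces, since their peak and overshoot area will be underestimated.

7. Subtract each participant's control reoxygenation rate from their cocoa rate. Report the mean paired difference and its 95% confidence interval, with and without early releases.

No conversion between devices or additional instrument pilot is needed. The report will identify the oximeter, sensor and muscle so that readers know which setup the rates describe.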